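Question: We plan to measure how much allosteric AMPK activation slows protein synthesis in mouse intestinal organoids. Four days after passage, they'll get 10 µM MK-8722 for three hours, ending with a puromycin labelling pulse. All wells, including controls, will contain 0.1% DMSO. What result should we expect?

Best answer: People will ask about solvent effects, but your DMSO is low and matched. I'd look at how hard you're dosing, because overtreated cells can lose basic functions in ways that resemble specific inhibition. In liver flukes, prolonged high-dose hydroxyurea looks like a pause in stem-cell division, yet division stays low days after washout, possibly because the cells are dead.

Your risk is subtler. That much MK-8722 reduces respiration in muscle cultures without obvious cell loss, and energy stress activates AMPK through AMP. If organoids respond likewise, which needs checking, labelling will probably fall further than allostery alone would take it.

Run 0.1–10 µM for your full three hours, including phenformin as a stress control. Pick the bottom of the range giving strong ACC and raptor phosphorylation, perhaps near 1 µM. Distrust doses that raise AMPK phospho-Thr172, and confirm that oxygen consumption at your chosen dose matches vehicle.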